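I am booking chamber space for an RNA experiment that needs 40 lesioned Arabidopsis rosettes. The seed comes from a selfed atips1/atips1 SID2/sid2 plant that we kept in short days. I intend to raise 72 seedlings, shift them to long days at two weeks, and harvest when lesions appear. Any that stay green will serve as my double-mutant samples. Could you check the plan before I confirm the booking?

Book space for about 215 plants, plus controls. Despite being recessive elsewhere, sid2 suppresses atips1 lesions when heterozygous, so 72 seedlings would yield only about 18 lesioned rosettes. With p = 0.25, N = 215 satisfies Np − 2√(Np(1−p)) ≥ 40, giving roughly 97.5% confidence. Sow extra for germination losses.

Genotype every green rosette you sample, because only a third will be double mutants. This dominance is known from one allele combination, so first confirm that your heterozygotes stay green beside lesioned atips1 controls under your shift schedule.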